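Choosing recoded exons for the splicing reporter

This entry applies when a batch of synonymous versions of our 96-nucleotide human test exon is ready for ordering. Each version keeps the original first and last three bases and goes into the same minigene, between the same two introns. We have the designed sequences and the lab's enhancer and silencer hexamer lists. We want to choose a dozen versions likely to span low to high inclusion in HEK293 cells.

Rank the versions by motif coverage within the exon. That practice can mislead when candidates come from different genomic locations, because a favorable count may reflect the whole neighborhood, and each candidate then needs comparing with its own introns. Here every version has identical flanks, so correcting for them cannot improve the order for either list.

1. Remove three bases from each end of the sense sequence, because those bases belong to the splice signals and do not vary.
2. Mark enhancer and silencer matches separately. Count each position once per list, so that overlapping hexamers do not inflate the total.
3. Divide each total by 90, the length scanned, to obtain coverage.
4. Choose four versions rich in enhancers and poor in silencers, four with the reverse pattern, and four in between. This gives a reasonable chance of spanning the range.
5. Transfect them alongside the original exon and measure inclusion by RT-PCR, because motif lists predict splicing only roughly.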